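Clone screening is meant to find cells in which an introduced gene works. With the self-repressing clock protein CRY1, working clones can have less of it in total than unmodified cells, possibly because feedback cuts native production. Screening on abundance loses them, as any filter loses positives that lack its chosen hallmark.

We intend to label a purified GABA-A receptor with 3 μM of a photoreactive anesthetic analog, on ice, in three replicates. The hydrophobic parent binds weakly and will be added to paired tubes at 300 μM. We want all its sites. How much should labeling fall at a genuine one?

Possibly very little. A large fall is our hallmark, and requiring it could discard real pockets. Evidence is scant, but true sites can remain labeled at this 100-fold excess, perhaps through tighter probe binding. For illustration, dissociation constants of 1 μM for probe and 300 μM for parent predict only 20% protection.

1. Promote protected sites, and log unprotected ones as unresolved.
2. Titrate the probe up to 100 μM, favoring sites that label early and plateau.
3. Advance those with independent structural or functional support, even without protection.
4. Locate each pocket by docking, allowing one or two helical turns from the label, then mutate its lining and measure baseline function and drug response.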